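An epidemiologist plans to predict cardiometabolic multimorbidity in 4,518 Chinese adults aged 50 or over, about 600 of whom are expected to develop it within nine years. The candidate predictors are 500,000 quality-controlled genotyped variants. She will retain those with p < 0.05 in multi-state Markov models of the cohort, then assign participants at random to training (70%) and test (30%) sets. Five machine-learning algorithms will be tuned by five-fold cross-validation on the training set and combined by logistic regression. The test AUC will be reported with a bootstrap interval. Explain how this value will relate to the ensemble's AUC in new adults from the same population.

I'll start with the order of the steps. The variants are screened using everyone's outcomes, and only then is the test set split off. So the roughly 1,350 test participants, including about 180 cases, help choose the predictors on which they are later scored. Is that leak large enough to matter?

With a handful of candidates it might not be. Here, though, p < 0.05 will admit about 25,000 of the 500,000 variants by chance alone, probably far outnumbering the real associations. Each passes because it happens to track the outcome in the whole cohort, which tends to favour variants leaning the same way in both training and test participants. The algorithms learn those directions in training and find them apparently confirmed at testing.

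With 600 cases and about 3,900 others, I estimate that a selected noise variant separates the groups by roughly 0.1 standard deviations. Independent contributions grow with the square root of their number, so even if linkage disequilibrium leaves only a few thousand independent signals, they add up to several standard deviations. Screening on multi-state transitions may dilute this somewhat, but those transitions are closely tied to the final outcome.

I can't see the later safeguards helping. Cross-validation uses the same preselected variants, stacking rewards whichever algorithms exploit them best, and the bootstrap merely resamples the contaminated test set.

I therefore expect the test AUC to greatly overstate performance in new adults. As rough estimates, it could exceed 0.9 and approach 1, while the true AUC would be about 0.5 to 0.6, well below the bootstrap interval. She should split first, repeat the variant screening within each training fold, fit the combining regression on out-of-fold predictions, and evaluate once on the untouched test set or an independent cohort.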